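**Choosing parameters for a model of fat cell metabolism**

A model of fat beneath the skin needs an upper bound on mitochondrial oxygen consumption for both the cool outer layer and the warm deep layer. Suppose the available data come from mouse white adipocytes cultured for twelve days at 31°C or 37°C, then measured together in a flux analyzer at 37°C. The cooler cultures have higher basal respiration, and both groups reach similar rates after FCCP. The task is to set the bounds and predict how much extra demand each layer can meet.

Measure both cultures at 31°C before fixing the outer layer's bound. Cool-adapted adipocytes can have a higher FCCP-stimulated maximum than controls at 31°C, yet show no advantage at 37°C. Their basal increase, roughly 2.5-fold, appears at either temperature. A shared ceiling taken from the warm assay could therefore make the model wrongly predict that adaptation exhausts the cells' reserve.

Run the two cultures side by side at each temperature, equilibrating for about 90 minutes without CO2 and titrating FCCP in all four conditions, starting at 1 µM. Subtract each well's rotenone/antimycin-resistant rate from its initial and peak FCCP rates, normalize to DNA, and calculate:

Spare capacity = maximal respiration − basal respiration.

Give each layer the values from cells cultured and assayed at its temperature. To isolate the effect of adaptation, compare cultures within one assay temperature.

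This behavior is known from cultured mouse adipocytes in one laboratory, so measure its size in your own cells. Until then, mark the outer layer's bound and predicted reserve as undetermined.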